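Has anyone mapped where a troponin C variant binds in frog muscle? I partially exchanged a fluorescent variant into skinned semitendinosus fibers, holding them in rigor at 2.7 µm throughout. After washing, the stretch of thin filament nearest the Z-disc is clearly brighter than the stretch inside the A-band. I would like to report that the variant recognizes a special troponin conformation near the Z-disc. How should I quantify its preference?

The telling detail is that your fibers were in rigor while the protein went in. With 1.6 µm thick filaments, the first (2.7 − 1.6)/2 = 0.55 µm from each Z-disc lay outside overlap. Exchanged subunits tend to favor such uncrowded regions, probably because they reach them more easily. Ordinary troponin C could therefore give your pattern without recognizing anything special. Myosin regulatory light chain similarly favors the exposed middle of the thick filament.

This expectation comes from rabbit psoas, and results elsewhere are mixed, so test it in frog:

1. Exchange labeled wild-type protein under identical conditions and to a similar extent.
2. Measure your point spread function with beads.
3. For both proteins, fit blurred profiles with separate I-band and overlap densities, starting with 10% nonspecific binding.
4. Compare the density ratios. Only an excess over wild type suggests a variant-specific preference.

For conformation, use an orientation-reporting probe and collect all four parallel and perpendicular excitation and emission combinations. Compare the intensity-normalized order parameter P2, which should be flat in relaxed wild-type controls despite uneven brightness.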